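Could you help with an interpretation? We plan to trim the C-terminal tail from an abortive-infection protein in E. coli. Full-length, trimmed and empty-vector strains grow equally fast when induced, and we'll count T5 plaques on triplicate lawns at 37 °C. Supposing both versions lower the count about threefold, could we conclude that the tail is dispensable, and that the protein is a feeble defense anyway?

Toxic expression would be the usual worry, but your matched growth rates answer that. My concern is that you're scoring an endpoint reachable with a fraction of normal activity. Such endpoints barely move until the surplus is gone. In smooth muscle, an inhibitor can reduce protein phosphorylation while the maximal calcium response downstream survives, probably because a little kinase activity suffices.

Likewise, a plaque probably still forms when each infection releases far fewer phage. Your proteins could suppress multiplication strongly, and unequally, while giving similar counts, so neither conclusion would follow.

Plating can understate defense even when triplicates agree. Infect equally dense liquid cultures of all three strains at 0.001 to 0.01 phage per cell. Sample at about three hours, once the control has amplified a hundredfold but before it plateaus. Remove the cells, titer on a defense-free strain, and compare final-to-input ratios across three biological replicates before judging the tail.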